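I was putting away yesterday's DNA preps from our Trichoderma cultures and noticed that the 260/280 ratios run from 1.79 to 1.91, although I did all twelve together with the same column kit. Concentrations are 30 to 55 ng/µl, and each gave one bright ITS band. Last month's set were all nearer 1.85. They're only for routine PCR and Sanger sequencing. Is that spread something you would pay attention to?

No, that spread is normal, and all twelve preps are fine for PCR and Sanger sequencing. Ratios of 1.79 to 1.91 sit right where clean DNA should, and a single bright ITS band from each is the best evidence that they will do the job.

At 30 to 55 ng/µl, small absorbance errors move the ratio noticeably. A 30 ng/µl sample has an A260 of 0.6 and an A280 of about 0.32, so a shift of just 0.01 in A280 changes the ratio by roughly 0.06. That alone covers your range, and last month's tighter grouping doesn't imply that anything has changed.

I would carry straight on:

1. Clean the ITS products with a column or an enzymatic cleanup to remove leftover primers and nucleotides.
2. Submit them at your provider's requested concentration, ideally for reads in both directions. After enzymatic cleanup, estimate the amount from a gel or fluorometer, since absorbance will read too high.
3. Store the genomic DNA at minus 20 °C, with a working aliquot if you'll use it often.

If you need species names, plan on sequencing tef1 and ideally rpb2 from these same preps, because ITS often can't separate closely related Trichoderma species.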